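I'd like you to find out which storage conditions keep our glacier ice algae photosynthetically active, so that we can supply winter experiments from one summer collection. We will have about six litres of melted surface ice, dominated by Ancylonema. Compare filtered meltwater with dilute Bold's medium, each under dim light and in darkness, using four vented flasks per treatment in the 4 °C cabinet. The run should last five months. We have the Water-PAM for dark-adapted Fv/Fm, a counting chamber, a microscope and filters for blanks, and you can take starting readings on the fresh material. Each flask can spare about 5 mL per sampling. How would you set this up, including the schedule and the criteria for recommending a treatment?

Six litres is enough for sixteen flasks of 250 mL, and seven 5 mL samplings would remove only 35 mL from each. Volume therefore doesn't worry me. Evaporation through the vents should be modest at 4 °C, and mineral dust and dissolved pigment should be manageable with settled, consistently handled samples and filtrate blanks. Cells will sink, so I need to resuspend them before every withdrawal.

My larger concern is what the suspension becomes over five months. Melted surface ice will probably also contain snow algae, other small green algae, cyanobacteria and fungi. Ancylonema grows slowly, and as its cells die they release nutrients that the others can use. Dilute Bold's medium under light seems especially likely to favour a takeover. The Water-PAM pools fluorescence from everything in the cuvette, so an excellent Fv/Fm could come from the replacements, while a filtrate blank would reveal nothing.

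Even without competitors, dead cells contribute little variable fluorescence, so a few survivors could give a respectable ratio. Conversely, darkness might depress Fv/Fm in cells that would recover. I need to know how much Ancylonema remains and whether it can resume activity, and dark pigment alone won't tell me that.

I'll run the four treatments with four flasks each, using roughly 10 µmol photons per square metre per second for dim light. The criterion needs more thought, because I have to know what would distinguish a working cell from one that is merely preserved. Photosynthesis requires continuing electron flow in light, which a single flash after darkness doesn't test. I have only limited experimental evidence on how misleading this gets in stored ice algae, since theory doesn't give the size or timing. Transport can decline within weeks while Fv/Fm holds, and can eventually vanish in cells that remain pigmented with a ratio around 0.5.

To catch that, I'll follow every dark-adapted reading with a rapid light curve on the same aliquot, using nine 20-second steps that reach saturation in fresh material. Sampling will be on day zero, weekly for four weeks and monthly to month five, with separate counts of intact Ancylonema and competitors. I'll verify any flat curve against a filtered blank and active algae. A treatment passes only if three of four flasks show measurable transport and remain dominated by Ancylonema. I'll recommend whichever retains the highest maximum rate.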